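Inspecting deer hides is meant to reveal which parasitic worms live under the skin. I read that it works for Onchocerca jakutensis, whose nodules peel off with the hide. Those of O. flexuosa mostly remain over the back muscles, so a mixed infection gets recorded as a single one.

Electron microscopy is supposed to show whether the protein vimentin has assembled. With zinc it shows very little, though an ordinary slide reveals thick bundles, which are probably lost as the grid is loaded and washed. The shared pattern is careful examination of a specimen from which one kind of object has already gone.

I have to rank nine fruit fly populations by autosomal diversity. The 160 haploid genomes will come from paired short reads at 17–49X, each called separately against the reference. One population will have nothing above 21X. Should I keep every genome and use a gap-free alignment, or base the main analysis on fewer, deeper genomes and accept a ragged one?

Either way I discard something, so I need to know which loss is connected to the quantity being ranked, since that is the one that will distort it. Deleting columns with gaps preferentially deletes variable sites, whose reads are harder to place. Those are my nodules on the carcass and my missing bundles. The tidy alignment would make diverse populations look uniform. Unfortunately, I have no second surface to inspect, as a failed call doesn't tell me the base.

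I'll go ragged. Gap-free data would mask the influence of depth by losing most variation and preserving reference-like sequence. I'll find the depth at which distance to the reference stops climbing steeply, perhaps 25X, and average pairwise distances above it, each over that pair's called sites. If the shallow population misses the cutoff, I'll divide its diversity by that of similar-depth genomes from my best-sampled population, over the same regions.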